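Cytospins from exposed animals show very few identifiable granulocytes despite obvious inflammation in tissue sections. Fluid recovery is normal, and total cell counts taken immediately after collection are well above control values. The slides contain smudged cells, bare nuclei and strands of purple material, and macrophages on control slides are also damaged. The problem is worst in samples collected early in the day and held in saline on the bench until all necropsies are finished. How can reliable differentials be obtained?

The cells are most likely deteriorating while they wait in saline, then bursting in the cytocentrifuge. Neutrophils are especially fragile, so they are lost selectively, leaving bare nuclei and purple strands of DNA.

Lavage with cold calcium- and magnesium-free PBS, put each sample straight on ice, and process small batches within an hour. Pellet at about 300 g for 5 to 10 minutes at 4°C, save the supernatant for assays, and gently resuspend in PBS with 1% BSA or 5 to 10% serum, since protein protects the cells. Load about 50,000 cells in 150 to 200 µL, spin at 400 to 600 rpm for 5 minutes, air-dry promptly, then fix in methanol and stain.

To confirm the cause, split one exposed sample, processing half immediately this way and leaving half in saline on the bench. If the fresh half also smudges, check trypan blue viability before spinning. Good viability points to the cytospin, so lower the speed and check that it isn't set in g instead of rpm. Poor viability suggests rough collection or wrongly diluted buffer.

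Count 300 to 400 cells per slide, stain the first slide before continuing the necropsies, and alternate control and exposed animals. If slides remain poor, use flow cytometry on fresh cells with a viability dye. Don't rely on the existing differentials, although the immediate total counts remain usable.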